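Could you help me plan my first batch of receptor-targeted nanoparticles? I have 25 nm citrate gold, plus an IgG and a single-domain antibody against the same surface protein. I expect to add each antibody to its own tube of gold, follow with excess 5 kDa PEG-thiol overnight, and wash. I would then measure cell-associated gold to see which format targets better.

Attach both antibodies through a sulfur-terminated PEG linker unless your adsorbed versions still bind antigen after the final wash. Without a linker, either format can end up undetectable, so you could be comparing two tubes of PEG-coated gold. With one, roughly half the input stays on.

Prepare linked particles this way.

1. React each protein with 5 kDa OPSS-PEG-SVA overnight at 4 °C in HEPES-buffered saline, pH 8.6. Use 2.5 linkers per IgG or 20 per single-domain antibody.
2. Combine with bare gold for two hours at 4 °C, supplying 10 IgGs or 50 single-domain antibodies per particle. Adding more may aggregate the gold.
3. Leave overnight at 4 °C with a large excess of 5 kDa methoxy-PEG-thiol, then wash by centrifugation.

Plain adsorption fares differently from lab to lab, so try yours on a small scale. Finish half of each adsorbed sample with thiol and half with Tween-20, wash, and probe antigen dots beside an antibody-free control. Keep adsorption for an antibody if both halves bind well. Wherever the thiol half fails, take the linked version into your cells.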